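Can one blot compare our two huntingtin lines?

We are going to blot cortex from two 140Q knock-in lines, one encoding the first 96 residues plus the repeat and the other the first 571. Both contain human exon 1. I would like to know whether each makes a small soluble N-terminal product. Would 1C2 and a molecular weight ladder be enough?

That blot could persuade you that neither line makes the product, when both do. 1C2 misses it in these truncated knock-ins, so use mEM48, which also shows the aggregates in the stacking gel. Expect the same single soluble band from both alleles. It is an N-terminal piece of approximately exon 1 length, so its position cannot tell you the truncation site.

Harvest at two to four months, sonicate in RIPA, and separate whole lysate on a 4-12% Tris-glycine gel. Transfer everything, including the stack, onto nitrocellulose, as the fragment can go missing on PVDF. A 1:50 dilution of mEM48 works.

The ladder is not enough either. The fragment runs around 50 kDa on Tris-glycine gradients but can appear at 85-100 kDa on 3-8% Tris-acetate. Add a diluted exon 1 control with a matching repeat, plus wild-type cortex to expose IgG heavy chain. Not all labs see the same antibody behavior, so check duplicate lanes with your 1C2. Score each line by the mEM48 band that matches the control and has no wild-type counterpart.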